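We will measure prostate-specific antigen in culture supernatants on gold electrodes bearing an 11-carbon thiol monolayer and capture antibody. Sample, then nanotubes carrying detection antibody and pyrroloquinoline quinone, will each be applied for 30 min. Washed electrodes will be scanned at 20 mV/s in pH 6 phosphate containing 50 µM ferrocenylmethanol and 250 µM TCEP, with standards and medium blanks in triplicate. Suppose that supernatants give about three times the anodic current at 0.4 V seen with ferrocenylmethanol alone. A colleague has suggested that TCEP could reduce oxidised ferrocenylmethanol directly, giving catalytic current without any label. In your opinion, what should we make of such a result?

This assay relies on a relay. The electrode oxidises ferrocenylmethanol, reduced pyrroloquinoline quinone (PQQ) on the captured nanotubes converts it back, and TCEP regenerates the reduced PQQ. Repeated turnover raises the anodic current according to how much label is bound.

Could TCEP bypass the label? It would have to reduce the ferrocenium within the few seconds that the scan spends on the oxidation wave. However, TCEP is mainly a nucleophilic, two-electron reductant that reacts readily with quinones and sluggishly with mild one-electron oxidants. At pH 6 its phosphorus is also mostly protonated, and at 250 µM the direct reaction should add little current. The medium blanks contain the same TCEP and mediator, so whatever it does add is already measured.

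The threefold current is therefore best read as label-driven catalysis reporting captured prostate-specific antigen. Subtract the medium blank, which should lie near the mediator-only current, and read the concentration from the standards. The colleague's suggestion calls for no change to the design.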